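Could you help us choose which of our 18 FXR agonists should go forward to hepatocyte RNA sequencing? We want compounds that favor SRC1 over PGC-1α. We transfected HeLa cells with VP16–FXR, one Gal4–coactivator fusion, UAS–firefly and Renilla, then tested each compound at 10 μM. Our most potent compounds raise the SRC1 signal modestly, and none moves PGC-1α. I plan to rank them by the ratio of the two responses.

Hold off on ranking, because your transfections lack added RXR. FXR can need this partner to recruit coactivators even when Gal4 anchors the complex to DNA. Without it, PGC-1α can stay flat with potent agonists while SRC1 responds only to the strongest. Your ratio could then mistake potency for selectivity.

First, retest both coactivators with vehicle, obeticholic acid and chenodeoxycholic acid, with and without RXRα carrying neither Gal4 nor VP16. Titrate around 5 ng per well of a 96-well plate, equalizing DNA with empty vector. Dose a day after transfection and read a day later. The evidence for adding RXR comes from one cell line and two constructs, so this pilot should decide.

Next, rerun all 18 compounds at the lowest RXR dose that responds clearly and reproducibly. Divide each firefly/Renilla ratio by the vehicle ratio for the same mix, and inspect the baselines. Confirm FXR dependence using empty VP16 with RXR retained.

Send compounds for sequencing as SRC1-selective candidates only if their preference persists once your reference agonist recruits PGC-1α.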